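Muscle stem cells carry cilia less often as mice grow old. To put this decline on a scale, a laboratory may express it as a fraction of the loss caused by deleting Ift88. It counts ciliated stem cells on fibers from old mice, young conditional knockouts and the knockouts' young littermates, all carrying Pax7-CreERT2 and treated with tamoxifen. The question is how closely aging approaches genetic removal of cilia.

The usual young reference includes every non-knockout littermate, but the flox/+ animals among them have lost one Ift88 allele, which can itself diminish ciliation and regeneration. Their ciliation may even resemble that of old mice, so including them understates both the knockout effect and the decline with age.

Use only Cre-positive +/+ animals as the young reference, and calculate (young − old)/(young − knockout) from per-mouse percentages. Score heterozygotes separately to check their deficit, as the evidence is sparse and does not cover other ciliary genes or cell types.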